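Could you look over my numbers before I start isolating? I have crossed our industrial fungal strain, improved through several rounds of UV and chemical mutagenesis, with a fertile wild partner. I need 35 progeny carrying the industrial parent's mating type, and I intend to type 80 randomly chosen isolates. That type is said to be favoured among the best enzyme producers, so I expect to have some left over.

Your parent's repeated mutagenesis is what matters here. Rearrangements and harmful mutations can kill spores, so even randomly picked survivors need not segregate 1:1. Enrichment among good producers does not tell you a type's overall frequency, which could still be low.

First type 50–100 unselected viable progeny from this cross and calculate the wanted fraction, p. Expect to need 35/p isolates, which is 140 if p is a quarter. For about 95% assurance, choose the smallest n with np − 1.645√(np(1−p)) ≥ 34.5, using the lower confidence limit of p for caution.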